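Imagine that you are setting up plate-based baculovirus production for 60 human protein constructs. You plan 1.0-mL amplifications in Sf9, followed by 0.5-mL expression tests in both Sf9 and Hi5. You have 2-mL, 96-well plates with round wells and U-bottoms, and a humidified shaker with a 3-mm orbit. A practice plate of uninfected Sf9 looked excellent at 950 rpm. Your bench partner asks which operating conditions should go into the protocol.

Write down 1,200 rpm, from the first growth step to the final harvest. Your partner may offer a compromise, running Hi5 fast while keeping 950 for making virus. Decline it, because the Sf9 that make virus are larger than those on your practice plate. Multiply a cell's diameter by 1.25 and you multiply its settling velocity by 1.25 squared, or nearly 1.6. Below roughly 1,200 rpm, expect infected Sf9 to sediment and behave erratically, and Hi5 to sediment and grow poorly.

So redo the practice plate with Hi5 and swollen Sf9 at your real volumes. The moment shaking stops, look underneath and sample the upper liquid. Mix, then sample again. Matching counts and clear bottoms tell you the cells were suspended. Check that they remain viable and the seal dry, and compare titers and yields with flasks. Do this yourself, since the number traces to one laboratory and applies to this plate and orbit.

Complete the protocol with breathable seals, 27 °C, about 70% humidity and incubations of about four days at most.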